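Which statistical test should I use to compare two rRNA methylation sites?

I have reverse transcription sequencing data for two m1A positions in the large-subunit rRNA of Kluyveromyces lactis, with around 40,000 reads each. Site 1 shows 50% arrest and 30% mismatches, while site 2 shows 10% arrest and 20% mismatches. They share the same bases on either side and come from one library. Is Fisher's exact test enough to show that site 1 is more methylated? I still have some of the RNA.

No test on those counts can show that. The enzyme sometimes copies m1A correctly, producing a read that looks unmodified, and the frequency of this depends on the site. Two equally methylated positions can differ severalfold in signal even with similar flanks. Extra depth only makes the underestimate more precise.

Here is what I would do.

1. Combine the signals as s = a + (1 − a)m. Here a is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction among reads covering the site. You get 0.65 and 0.28.

2. Check that each signal disappears in the corresponding methyltransferase knockout, and correct for whatever remains. Other modifications, such as N6,N6-dimethyladenosine, can resemble m1A.

3. Treat the corrected values as minimums. With negligible background and equal recovery of stopped and read-through cDNAs, your occupancies are 65–100% and 28–100%. Do not offer even a tentative order, because site 2 could be the fuller one.

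4. Use your leftover RNA for nucleoside LC-MS with an isotope-labelled internal standard. This is the step that answers your question. Digestion pools the sites, so isolate a fragment around each first, or separate their contributions with single knockouts. Moles of m1A per mole of RNA equal m1A/A times the adenosines per molecule. Allow roughly 10% error, and check that the sites add up to the wild-type total.

5. Divide each s by its measured occupancy. You can reuse this detection probability for that site under the same protocol, although comparisons across samples remain semi-quantitative.

Short matching oligonucleotides cannot replace step 4, since even a linear standard curve may have the wrong slope for native RNA.

The evidence for unequal detection is narrow, and RNA folding is only a suspected cause. There is no general correction factor, but step 5 will show whether your own sites differ.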